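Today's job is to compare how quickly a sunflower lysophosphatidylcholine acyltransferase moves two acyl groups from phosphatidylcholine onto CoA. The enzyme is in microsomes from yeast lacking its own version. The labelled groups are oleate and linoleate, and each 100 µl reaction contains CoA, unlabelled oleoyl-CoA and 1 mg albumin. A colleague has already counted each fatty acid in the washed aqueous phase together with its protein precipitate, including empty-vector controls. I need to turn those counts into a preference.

The usual approach is to count acyl-CoA alone, which misses any product that yeast thioesterases hydrolyse. That matters with ricinoleate, whose CoA ester is cleaved rapidly and barely protected by albumin, so its transfer must be measured as acyl-CoA plus free acid. My substrates, though, are oleate and linoleate, with plenty of albumin present. These ordinary C18 acyl-CoAs remain recoverable, and the precipitate carrying them was included. I will go ahead as usual, subtracting the empty-vector counts, dividing by each specific radioactivity and taking the ratio.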